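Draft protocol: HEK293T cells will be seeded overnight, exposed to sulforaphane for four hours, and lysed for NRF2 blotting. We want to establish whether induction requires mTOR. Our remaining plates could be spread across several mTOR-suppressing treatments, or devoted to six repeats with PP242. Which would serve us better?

Comments: Repeating one blocker leaves its specificity untested. Anything else it disrupts gets counted toward its target, as when catalase, meant to remove honey's peroxide, also weakens another antibacterial component. Six PP242 repeats could likewise make mTOR look reliably essential.

Choose the first option. Despite NRF2's rapid turnover, Torin1, rapamycin and starvation can spare induction that PP242 blocks in these cells, probably off-target. Evidence across labs is mixed, so verify it:

1. Compare vehicle, PP242, Torin1, 20–100 nM rapamycin and serum and amino acid deprivation, each with and without sulforaphane.
2. Starting Torin1 at 250 nM, match it to PP242 using phospho-S6K and phospho-4E-BP1.
3. Test each treatment's induction against vehicle's.
4. If PP242 alone blocks it, report a probable off-target effect.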